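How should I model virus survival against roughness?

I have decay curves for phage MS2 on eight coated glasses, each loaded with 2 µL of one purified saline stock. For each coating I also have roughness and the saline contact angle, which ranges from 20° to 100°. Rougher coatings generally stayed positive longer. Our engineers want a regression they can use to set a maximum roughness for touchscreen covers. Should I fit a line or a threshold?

Either fit could give the engineers the wrong specification, because your coatings started with different amounts of phage per wetted area. Your drop covers about 12 mm² at 20° but only 2.5 mm² at 100°, making the beaded deposit nearly five times denser. That could lengthen survival severalfold. If your rough coatings also repel water, roughness will get the blame.

Estimate each footprint as πr², where r³ = 3V sin³θ / [π(2 − 3cosθ + cos³θ)], θ is the contact angle, and volume V in microliters gives r in millimeters. Divide the dose by that area, then plot log survival time against log density.

Your existing data cannot cleanly separate density from wettability, so follow up by spreading the same dose and volume over equal marked areas, checking that the liquid stays put. Where it will not, scale concentration to footprint and report the unequal doses and drying times. Add a tenfold dilution on every coating to measure your own density effect.

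Model roughness using the survival times at matched density. If the trend disappears, a roughness limit may be targeting the wrong property.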